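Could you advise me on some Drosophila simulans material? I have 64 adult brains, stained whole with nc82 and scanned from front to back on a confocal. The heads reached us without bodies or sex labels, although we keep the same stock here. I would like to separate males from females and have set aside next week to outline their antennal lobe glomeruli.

Look at the protocerebrum before outlining anything. In D. melanogaster, its male-enlarged regions are together about 40% larger in males, letting informed observers sex well-stained brains almost perfectly from raw slices. Glomeruli give a weaker signal. That accuracy is not established for simulans, so test it with your stock.

1. Prepare known males and females, allowing two to three days at 4°C in each of the primary and secondary antibodies.
2. Compare single slices at equivalent depths. Begin with the ring surrounding the mushroom body peduncle, the arch above the central complex, and the lateral junction where they meet. Look for thicker neuropil in males.
3. Add the pars intercerebralis region at the dorsal midline, keeping the DA1 glomerulus as a supporting cue.
4. Have a colleague hide the labels on a fresh batch of known sex, then score it.

If you make almost no mistakes, proceed to your 64 brains. Otherwise, check your landmarks, dorsal damage and antibody penetration. Persistent errors in good preparations may mean that these cues transfer poorly to your species.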